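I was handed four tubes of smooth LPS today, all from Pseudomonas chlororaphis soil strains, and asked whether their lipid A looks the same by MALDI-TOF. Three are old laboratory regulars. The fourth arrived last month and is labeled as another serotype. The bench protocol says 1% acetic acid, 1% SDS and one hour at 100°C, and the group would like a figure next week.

I can't assume that recipe cleaves the newcomer, and tidy peaks would conceal partial release. Serotype proves nothing, so I'll test a little beside a regular and silver-stain a gel of matched samples taken before and after. I want less ladder remaining than a tenth of the input shows.

Failing that, I need a time course: hourly aliquots for four hours, with acid and SDS both at 2%, then 4%. I'll take the mildest that works. If I escalate, I'll confirm the spectrum on independent LPS boiled in 6% acetic acid for 1.5 to 4 hours.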